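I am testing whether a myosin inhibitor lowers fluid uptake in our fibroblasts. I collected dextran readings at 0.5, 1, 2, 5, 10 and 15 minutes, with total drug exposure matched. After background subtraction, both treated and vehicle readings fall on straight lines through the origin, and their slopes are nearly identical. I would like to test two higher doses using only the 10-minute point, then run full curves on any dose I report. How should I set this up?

Go ahead with 10 minutes. Long pulses conceal entry defects when dextran leaves quickly and a drug also slows its exit. Appreciable exit would bend the uptake curve, and both of yours are straight from 30 seconds to beyond your chosen time. Your signal therefore tracks entry, and the matching slopes can be taken at face value.

Run both doses beside vehicle, matching solvent, exposure time and imaging settings. Subtract background, calculate treated-to-vehicle ratios for independent cultures, and report confidence intervals, with the full curves you already plan.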